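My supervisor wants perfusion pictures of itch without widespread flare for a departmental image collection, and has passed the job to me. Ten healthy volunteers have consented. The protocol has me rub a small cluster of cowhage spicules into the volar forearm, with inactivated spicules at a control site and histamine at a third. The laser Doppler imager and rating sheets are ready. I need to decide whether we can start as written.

Is there any reason to expect cowhage to flare here? It does when an extract is injected, probably because the fluid reaches deeper mechano-insensitive C-fibres. If that were the plan, I would change to β-alanine or dilute BAM8-22.

But this protocol uses the spicules themselves. They deliver superficially, and this is the route by which cowhage gives itch with little vasodilation, typically around a square centimetre. The stimulus suits the purpose, so I'll keep it.

I'll take a baseline image, apply the spicules, and image again at 1.5 and 3.5 minutes. Volunteers will score itch and pain separately from 0 to 10 every 10 seconds for 6 minutes, and I'll leave at least 10 minutes between sites. For each scan, I'll multiply the count of pixels above baseline noise by the pixel area, then keep the larger result.

A local patch slightly over 1 cm² won't alarm me; the control and histamine sites will put it in context. After the usual pilot and review of individual trials, we can proceed as written.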